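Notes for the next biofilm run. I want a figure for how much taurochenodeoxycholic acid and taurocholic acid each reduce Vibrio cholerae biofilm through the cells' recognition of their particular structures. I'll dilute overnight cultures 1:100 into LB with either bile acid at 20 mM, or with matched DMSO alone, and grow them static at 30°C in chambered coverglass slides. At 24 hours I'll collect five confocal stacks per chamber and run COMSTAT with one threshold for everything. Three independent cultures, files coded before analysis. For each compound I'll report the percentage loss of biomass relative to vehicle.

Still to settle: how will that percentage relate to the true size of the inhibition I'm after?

At 20 mM, both bile salts exceed their critical micelle concentrations, roughly 2–3 mM for taurochenodeoxycholate and 3–10 mM for taurocholate. Both will act as detergents, able to loosen attachment, disturb matrix and stress membranes without any structural recognition. DMSO controls for none of this, and coding and uniform thresholds cannot separate it out. The percentage loss will therefore probably overstate the specific inhibition, especially for the more hydrophobic taurochenodeoxycholate, so even their ranking could mislead. I'll run a dose series extending well below micellar concentrations, measure growth and viability, and include an unrelated detergent matched for surface activity. The 20 mM figure can only be reported as total biomass loss.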